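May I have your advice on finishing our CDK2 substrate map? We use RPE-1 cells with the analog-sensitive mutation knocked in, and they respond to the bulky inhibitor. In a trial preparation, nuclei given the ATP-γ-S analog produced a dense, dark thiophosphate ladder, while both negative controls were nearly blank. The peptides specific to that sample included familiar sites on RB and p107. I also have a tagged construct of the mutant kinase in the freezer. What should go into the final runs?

The standard choice is the knock-in alone, which can fail when an inhibitor-responsive line labels too sparsely to reveal even known targets. In that event, you would express your construct in the line and verify that it binds cyclin.

Your trial, however, already gave strong specific labeling and recovered RB and p107, so the standard choice is right. Leave the construct frozen, as overexpression could introduce artificial targets. Submit two or more knock-in replicates with both negative controls, and retain the sites that occur in all replicates and in no control.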